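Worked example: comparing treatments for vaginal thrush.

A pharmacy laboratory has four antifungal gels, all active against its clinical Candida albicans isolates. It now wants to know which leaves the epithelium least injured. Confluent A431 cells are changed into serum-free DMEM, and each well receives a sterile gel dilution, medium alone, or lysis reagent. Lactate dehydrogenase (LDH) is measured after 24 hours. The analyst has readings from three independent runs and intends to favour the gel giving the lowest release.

The customary approach is to test cells in their usual base medium and read low LDH as little injury, which can mislead when the injury must come from a growing fungus. Vaginal C. albicans isolates mostly fail to make full hyphae in serum-free DMEM, so they may appear benign even while a reference strain causes damage. Such infections belong in serum-free, phenol red-free RPMI-1640.

These wells, however, contain only epithelial cells and sterile preparations. Any injury comes directly from a gel, with no filamentation required. DMEM is appropriate, and the analyst can proceed.

For each plate, average the replicate wells and express cytotoxicity as 100 × (gel − medium control)/(lysis control − medium control). Compare the products at matching dilutions, treating each run as one replicate. As with any formulation, check that the untreated cells look healthy, and add each gel to a known amount of LDH to exclude interference with detection. If those checks pass, the gel with consistently lowest release is the gentlest in this cell model.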